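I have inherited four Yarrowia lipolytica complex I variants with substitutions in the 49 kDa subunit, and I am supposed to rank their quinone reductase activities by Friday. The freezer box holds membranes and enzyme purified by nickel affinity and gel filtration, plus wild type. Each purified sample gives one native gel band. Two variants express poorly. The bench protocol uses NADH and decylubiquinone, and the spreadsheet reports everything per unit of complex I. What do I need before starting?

I should use deamino-NADH (dNADH) as the donor, even for the purified samples. Yarrowia's alternative dehydrogenase, NDH2, can follow complex I through both columns and give a dead variant a piericidin-resistant NADH rate, but it scarcely touches dNADH. Those single native bands prove little, and carryover varies too much for a fixed correction.

I will assay 0.5 µg/mL enzyme at 32 °C with 200 µM each of decylubiquinone and dNADH, with and without 1 µM piericidin A. Dividing the absolute A340 minus A380 slope per minute by 4.81 mM⁻¹ cm⁻¹, path length in cm and enzyme in mg/mL gives µmol/min/mg. Parallel NADH wells and an SDS gel, checked near 60 kDa, will help me spot contaminated batches.

My baseline will be inhibited wild type with dNADH. Any variant that matches it and ignores piericidin gets listed as having no detectable activity.

The spreadsheet needs changing too. For membranes with a quarter of the normal complex I, it would quadruple the background. I will list content separately and normalize only rates clearly above baseline.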